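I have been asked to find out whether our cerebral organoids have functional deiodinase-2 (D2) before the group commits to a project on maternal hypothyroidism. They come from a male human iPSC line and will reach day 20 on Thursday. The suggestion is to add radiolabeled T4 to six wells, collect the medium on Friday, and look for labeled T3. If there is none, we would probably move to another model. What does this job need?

That plan could make us abandon a good model. Organoids at this stage can release no detectable labeled T3 in a day, while their sonicates make a few pmol per mg protein per hour. They might keep the T3, destroy it through deiodinase-3 (D3), or make very little while intact. I don't have to settle that, because a sonicate shows the enzyme's capacity in each case.

On Thursday morning I will clean up the outer-ring-labeled ¹²⁵I-T4 on LH-20. I will pool only organoids of the same age, since five days can nearly triple the activity. After a cold PBS wash, I will sonicate them on ice in 0.1 M PBS, 1 mM EDTA and 0.25 M sucrose, then determine protein.

The substrate mix will be 0.5 µM T4 plus 10 nM unlabeled T3 as a D3 competitor. That combination works, though the T3 hasn't been shown to help. The other conditions need a pilot. My first attempt will use 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm in 200 µL, incubated for one, two and three hours at 37°C, always alongside tubes without tissue. I will try quenching with 400 µL cold methanol, spinning, and diluting the supernatant in 20 mM ammonium acetate for chromatography with radiation detection.

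I need product to rise linearly, T4 consumption to stay below 20%, and labeled iodide to roughly match labeled T3. Conversion will probably be about 1% at most. If the peak is hard to tell from the blank, I will pilot again with 1–2 nM T4, close to D2's Km, and keep those rates separate.

Activity is 2 × the blank-corrected fraction of counts in T3 × total pmol T4, divided by mg protein and by hours. The two restores label lost as iodide, and at 0.5 µM each tube holds 100 pmol T4.

I will book the sonicator for Thursday and give the group a figure for D2 capacity.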